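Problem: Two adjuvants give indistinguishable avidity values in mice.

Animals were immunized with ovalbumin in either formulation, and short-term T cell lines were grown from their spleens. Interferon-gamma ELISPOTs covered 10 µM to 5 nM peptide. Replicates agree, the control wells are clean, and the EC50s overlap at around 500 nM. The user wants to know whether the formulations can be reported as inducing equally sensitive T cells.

Possible cause: The midpoints may match while rare, high-avidity clones differ. A subset supplying 5% of the response, even if a thousand times more sensitive, lowers EC50 by only about a tenth. Look for raw counts that level off above background at the dilute end, where a single sigmoid would smooth them away.

Remedy: Retest with the series continued to about 10 pM or below. Use lines of equal expansion and similar specific-cell frequency, beginning with duplicate wells of 30,000 cells and several medium controls. Before reading plates, define positivity as at least twice the control count before subtraction, with about five extra spots. Follow each series downward and record the last consecutive positive dose. Compare these values by Mann–Whitney, one per mouse, giving tied ranks to lines that never turn negative.

Verification: Lower background or a stronger overall response can also extend positivity. Confirm that controls are similar and that the tail remains once each curve is normalized to its plateau.

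Limits: This readout is not widely validated, and the adjuvants may really be alike. Reproduce any difference with fresh dilutions.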